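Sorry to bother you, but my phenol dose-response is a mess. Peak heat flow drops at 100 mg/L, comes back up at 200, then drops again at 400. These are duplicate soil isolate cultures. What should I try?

Try replotting the runs using the early exponential growth rate (the slope of log heat flow) and time to peak. My best bet is that peak height is misleading you, since it also reflects oxygen supply and what the cells are consuming. If growth slows steadily with dose, use that as your response.

If the bump remains, compare the individual duplicates:

- If they disagree, suspect inoculum variation or clumping. Use one well-mixed exponential culture and randomise the channels.
- If they agree but shared a dilution, suspect a dosing error or swapped 100 and 200 labels. Prepare each dose independently from fresh stock.
- If the bump survives fresh dilutions, your isolate may be consuming phenol, as many soil bacteria do, until toxicity wins at 400. Look for extra total heat or a second peak, and measure residual phenol by HPLC or the 4-aminoantipyrine assay.
- If phenol isn't consumed, sublethal stress may be raising heat output per cell, which would show as more heat per unit of biomass.

For the repeat, I'd run 0, 50, 100, 150, 200, 300 and 400 mg/L in triplicate, plus a sterile phenol blank and cells with phenol as the only carbon source. Fill closed ampoules only about a quarter full to delay oxygen limitation, and take a final OD as an independent check.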